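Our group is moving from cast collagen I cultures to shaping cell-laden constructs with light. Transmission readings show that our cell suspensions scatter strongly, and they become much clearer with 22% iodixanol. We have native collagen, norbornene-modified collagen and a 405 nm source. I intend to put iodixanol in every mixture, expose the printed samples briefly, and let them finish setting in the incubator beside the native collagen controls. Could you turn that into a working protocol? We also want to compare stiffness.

A protocol written straight from that outline would wrongly rely on the incubator to set both materials. Your native controls would probably stay liquid, since iodixanol can prevent fibril assembly at just 3%, with gelation becoming possible again after its removal. Warming won't rescue underexposed prints either, because moderately or highly modified collagen doesn't heat-set even without iodixanol.

For the prints, form the whole network covalently. Combine your cells with 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP, all final w/v. Try a range of 405 nm doses around 500 mJ/cm² and choose one that cures the construct. Here the inhibition helps by keeping the resin workable. Don't describe the result as fibrillar without checking.

For the controls, delay the iodixanol:

1. Suspend cells in plain medium and add them to collagen neutralized on ice at 1x salt.
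2. Spread thinly and warm at 37°C for 30–60 minutes, until turbid and stable when tipped.
3. Apply isotonic 22% iodixanol medium, whose index should be near 1.37 by the rule 1.335 + 0.0016 × percent.
4. Replace it two or three times to overcome dilution. Estimate equilibration from thickness squared over diffusivity, about an hour for 1 mm or four for 2 mm.
5. Fine-tune by refractometry and clarity at depth, then image in the same solution.

Whether soaking alters established fibrils is unknown, so rehearse without cells using untreated, soaked and premixed samples. Rely on tilting or rheometry, as matching changes their appearance. A failure unique to the premix makes iodixanol the probable cause. Make sure soaked gels endure your full experiment, then assess cell survival and spreading.

Measure stiffness on each final formulation after equilibration. Expect soft neutral resins, with storage moduli of a couple of hundred pascals, and allow for prints losing about half their compressive stiffness over a day in buffer.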